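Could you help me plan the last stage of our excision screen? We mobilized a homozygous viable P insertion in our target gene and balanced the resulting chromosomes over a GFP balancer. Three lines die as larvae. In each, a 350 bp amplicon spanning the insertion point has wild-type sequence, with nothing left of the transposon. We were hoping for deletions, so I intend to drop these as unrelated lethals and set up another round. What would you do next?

These chromosomes come from the repair of a transposase cut, and a flawless junction can coexist with a tiny indel 1–2 kb away. The frequency is unknown, so keep all three and test them. Collect nonfluorescent embryos, and tile amplicons across the promoter, the full transcript and at least 2 kb of each flank. Sequence every product, however normal its size, together with those from the starting insertion stock. Reamplify to confirm anything unique to a mutant, including noncoding changes. Meanwhile, cross each line to a spanning deficiency. Failure to complement suggests that you already have your alleles.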